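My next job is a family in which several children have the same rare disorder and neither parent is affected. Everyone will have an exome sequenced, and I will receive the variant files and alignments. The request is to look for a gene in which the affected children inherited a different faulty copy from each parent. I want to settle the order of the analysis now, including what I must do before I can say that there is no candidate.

Above all, I must make the first gene list without consulting the parents' files. I will keep every gene in which the affected children share at least two heterozygous variants with allele frequencies under 1%. That includes variants in splice regions and genes that have no established connection to disease.

It is tempting to translate the request directly into a query for one paternal call plus one maternal call. But a parent can carry an allele that the pipeline does not report. That query then deletes the causal gene, even with both variants called correctly in every affected child. A splice-region variant in ATG12 is a known instance. Starting from the children protects me from this completely.

Once I have the list, I will add parental origin as an annotation. If one member of a pair is called in neither parent, the pair survives. In fact, a shared variant with no apparent source, in a family with no other good recessive candidate, is just what should catch my eye.

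For those sites, a reasonable next move is to look through the mother's and father's aligned reads, which can show what the variant file left out. I will verify segregation of serious candidates with Sanger sequencing and ask for RNA analysis wherever I suspect altered splicing.

I don't know how prone our own pipeline is to these omissions, so I will also revisit a family we have already processed. I will extract the solid, rare calls common to the siblings and missing from both parents, then look at the parental alignments. Finding a definite carrier would end our use of parental calls as a mandatory filter.

Even if I find none, I will not sign this family off as unsolved until I have worked through the list made from the children.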